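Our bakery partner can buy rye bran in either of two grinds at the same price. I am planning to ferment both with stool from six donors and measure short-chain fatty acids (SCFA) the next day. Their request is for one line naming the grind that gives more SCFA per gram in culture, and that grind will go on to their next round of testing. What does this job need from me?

Two particle sizes in stool cultures make me think of glass beads. They feed nothing, yet they modestly raise SCFA in human stool communities grown for 24 hours in minimal medium with 5% glucose, and finer beads raise it more. Results differ between labs, so I would check that in my own system before saying that a grind works through better nutrient access. That would mean fine and coarse beads, at the bran's mass and a higher one, against bead-free cultures with the same fermentable carbon.

But the request is only for the name of the higher-yielding grind. Whether it wins through accessible nutrients, through its presence as particles or through both, it still wins. No bead result could change the line I send, so the direct comparison is enough.

Here is my plan.

1. I will take a representative sample of each grind and measure its moisture, so that I can weigh equal dry masses.
2. I will put 20 mg into each 2 mL culture, in triplicate for each grind and donor.
3. I will inoculate both grinds from the same slurry for each donor, and include tubes without bran to measure background SCFA.
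4. I will incubate everything together, anaerobically at 37°C, for 24 hours.
5. I will measure SCFA and pH, subtract each donor's background and express the yield per gram of bran.
6. I will calculate the difference between grinds within each donor, then the mean of those six differences and its confidence interval.

If one grind is clearly ahead, I will name it as giving more SCFA in these cultures. If the interval spans zero, I will report no clear winner. I am going ahead with the two grinds and the blanks.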